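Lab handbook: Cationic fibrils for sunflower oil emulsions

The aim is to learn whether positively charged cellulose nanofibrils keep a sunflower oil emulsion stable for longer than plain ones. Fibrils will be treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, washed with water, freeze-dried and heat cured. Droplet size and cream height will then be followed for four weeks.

1. For each gram of dry cellulose, disperse 33 g of 3 wt% fibril suspension in 133 mL methanol in a fume hood. Separately, add 83 mL of 42 wt% silane solution to 333 mL water. This large excess works, though it may not be the best amount.

2. **Adjust the silane solution to pH 8** and mix for 2 h at room temperature. This choice matters most. In at least one type of nanofibril washed before curing, the customary pH 4 leaves essentially no silane, so you could spend a month comparing plain cellulose with plain cellulose. At pH 8, those fibrils become positive and keep silane through water and ethanol washes.

3. Combine the solution with the fibrils and stir for 24 h to carry out the treatment.

4. Centrifuge and wash thoroughly with water, because free reagent is surface active and could affect the emulsion by itself.

5. Freeze-dry to remove the water, and cure at 110–150 °C for 1–3 h.

6. For a new fibril type, which may respond differently, first take small pH 4 and pH 8 batches through these steps and wash them with water and ethanol. A batch passes if it has a positive zeta potential and keeps the alkyl infrared bands near 2850 and 1467 cm⁻¹, judged against untreated fibrils. You can use pH 4 if it passes. Otherwise, scale up pH 8 once it passes.

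7. Redisperse the product and examine it without oil. Expect particles of about 10 µm, which a sizing instrument could count as droplets. Redispersion is also said to be somewhat incomplete, so note any sediment.

8. Emulsify with treated and untreated fibrils at equal solids content, oil fraction and mixing energy so that the comparison is fair. Start the four-week series with the pH 8 material as the default, and include an oil-free blank at every reading.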